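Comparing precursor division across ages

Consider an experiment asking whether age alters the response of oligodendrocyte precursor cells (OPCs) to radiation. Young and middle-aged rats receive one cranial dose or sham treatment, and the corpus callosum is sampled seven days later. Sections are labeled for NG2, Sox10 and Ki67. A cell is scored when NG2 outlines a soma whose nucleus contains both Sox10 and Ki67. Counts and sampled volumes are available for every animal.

Before calculating densities, ask which cells could satisfy the scoring rule. A rule based only on NG2, Ki67, branching and distance from vessels can admit dividing microglia, even where there is no lesion. These cells increase some eightfold in young adult rats a week after 10 Gy, so such counts require Iba1 exclusion before they can be attributed to OPCs.

Here, each counted nucleus also contains Sox10. In brain parenchyma this transcription factor marks the oligodendrocyte lineage, and microglia do not express it. NG2 then distinguishes precursors from mature members of the lineage. The counts can therefore be analyzed as they stand.

For each rat, divide the number of scored cells by the sampled volume in cubic millimeters. Express the response at each age as the mean irradiated density divided by the mean density in shams of that age. To ask whether the fold change depends on age, test the interaction between age and treatment on a logarithmic scale. The result describes OPC proliferation, while population growth and differentiation require separate measurements.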